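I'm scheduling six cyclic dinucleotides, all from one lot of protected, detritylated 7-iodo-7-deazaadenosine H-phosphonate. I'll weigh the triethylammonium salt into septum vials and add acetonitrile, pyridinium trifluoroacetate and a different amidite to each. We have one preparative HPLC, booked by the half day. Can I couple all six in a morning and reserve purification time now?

Your whole timetable rests on one shortened procedure. When a stage is cut because its official task is finished, any other service it provided is cut too, and parallel reactions all inherit the loss together.

You've left out the dichloroacetic acid and pyridine, which also help this compound dissolve, probably by converting it to its acid form. The untreated salt is only slightly soluble in acetonitrile, so you risk six weak couplings and little to purify. A spare day for trying more activator or ethylthiotetrazole wouldn't recover them.

Build the treatment into the schedule, although there's no DMT left. Each portion needs 10 minutes in dichloromethane with 10 equivalents of water and about 9 of dichloroacetic acid, then 18 of pyridine. Allow evaporator time for concentration and three dry acetonitrile co-evaporations, with no washing or chromatography. Coupling then takes 10 minutes at 0.1 M with 1.3 equivalents of amidite and no pyridinium trifluoroacetate. Take one vial through first, and book the HPLC once its residue dissolves and its phosphorus spectrum, before oxidation, shows the phosphite triester near 140 ppm.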